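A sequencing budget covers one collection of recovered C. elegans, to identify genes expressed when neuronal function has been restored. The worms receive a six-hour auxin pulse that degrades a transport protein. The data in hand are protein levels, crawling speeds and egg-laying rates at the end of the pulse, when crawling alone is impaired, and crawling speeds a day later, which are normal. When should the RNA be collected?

The natural choice is the day crawling normalises, but egg laying could be failing by then.

Time at low protein equals depleted hours on auxin plus depleted hours afterwards. Each behaviour tolerates its own delay, so that sum can overtake the egg-laying delay during washout. The RNA would then mix recovery with fresh decline.

First map both onsets under continuous auxin at the same life stage. Then measure protein and both behaviours 0, 24 and 48 hours after removal. Collect only once protein has rebounded and both behaviours remain at age-matched control levels. Otherwise, try a shorter pulse.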